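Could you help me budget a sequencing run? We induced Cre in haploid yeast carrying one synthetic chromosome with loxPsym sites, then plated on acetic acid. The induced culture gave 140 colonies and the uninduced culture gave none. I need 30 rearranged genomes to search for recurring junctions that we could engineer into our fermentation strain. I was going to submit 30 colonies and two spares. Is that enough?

Probably not, because those 32 colonies might yield only about ten rearranged genomes. Your empty plate shows that growth depended on induction, but it cannot measure background inside the induced culture. Recombination kills or slows many cells, favoring those that escape it. Plan on well under half being rearranged. That expectation has thin support, so measure your own fraction before ordering.

1. Pick colonies at random and run PCR across loxPsym sites, alongside the parent. Flanking primers reveal inversions, which may be the commonest change. Call the positive fraction p.

2. Sequence several PCR-negative colonies, inspecting split reads and coverage. Call the fraction of these that prove rearranged q.

3. Calculate f = p + (1 − p)q, and report the counts and uncertainty. You need about 30/f unscreened colonies, which would be 120 if f were 0.25. Submitting PCR positives would cost less.

For further isolates, select for Cre activity and acid tolerance together. Downstream of one promoter and start codon, place convergent URA3 and LEU2 genes, both lacking start codons, between oppositely oriented wild-type loxP sites. These do not recombine with loxPsym, and inversion turns Ura+ cells Leu+.

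Choose the induction length by following switching and viability over time. Then plate independent cultures on medium lacking leucine, with just enough acid to stop the parent. Expect few colonies, strongly enriched for rearrangements. Estimate f afresh for them, since the reporter records only that Cre acted.

Before engineering anything, backcross promising isolates to wild type and use PCR tags that distinguish synthetic from native DNA to find regions segregating with tolerance. Prioritize junctions shared by independent isolates and rebuild them in the parent. Measure neighboring gene expression too, because an inversion can suppress an intact gene by detaching its 3′ untranslated region.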